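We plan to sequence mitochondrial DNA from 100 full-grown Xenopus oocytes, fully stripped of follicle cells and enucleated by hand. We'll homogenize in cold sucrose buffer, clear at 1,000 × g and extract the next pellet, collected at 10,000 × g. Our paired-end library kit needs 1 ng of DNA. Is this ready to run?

Best answer: Most people would ask about yield, but full-grown frog oocytes are so rich in mitochondrial DNA that a hundred should amply supply your kit.

The subtler issue is treating everything that settles in one range as one component. A single match can conceal a second material, as when a drug crystal passes for noncrystalline because the two forms share a spectral band. In moth thorax preparations, nuclear DNA lingers after the clearing spin and comes down at 6,000 × g, in a pellet that could pass for mitochondrial but offers no enrichment.

That requires a supply of nuclear DNA in the homogenate. You will have removed both the oocytes' own nuclei and the surrounding nucleated cells before grinding, so there is no appreciable source. Go ahead with the two spins, and make your library from the 10,000 × g pellet.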